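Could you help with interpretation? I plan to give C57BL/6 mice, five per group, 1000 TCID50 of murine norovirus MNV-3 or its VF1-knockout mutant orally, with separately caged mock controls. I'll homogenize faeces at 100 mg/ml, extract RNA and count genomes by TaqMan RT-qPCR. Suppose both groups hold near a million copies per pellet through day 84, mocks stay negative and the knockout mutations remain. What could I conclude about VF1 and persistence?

My first concern with a knockout in an RNA virus would be reversion, since restored VF1 could explain equal shedding. Here, though, the mutations remain. A small revertant minority could escape consensus sequencing, but it would be unlikely to sustain a majority mutant population at wild-type levels for twelve weeks.

I also wonder whether the PCR could be counting leftover RNA instead of ongoing infection. Inoculum would pass through the gut within days, so a million copies per pellet at day 84 requires continued replication, even though genome counts are not infectious titres. Negative mocks argue against background contamination. Cage mates could re-expose one another through faeces, but MNV-3 ordinarily persists in individual mice, and repeated clearance and reinfection would be unlikely to give such steady, high shedding in immunocompetent animals.

I would conclude that VF1 is not required for MNV-3 to establish and maintain persistent faecal RNA shedding through 84 days in C57BL/6 mice at this oral dose, and that its loss has no large effect on the amount shed. VF1 could still affect competitive fitness, tissue distribution or host responses, which this measurement does not address.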